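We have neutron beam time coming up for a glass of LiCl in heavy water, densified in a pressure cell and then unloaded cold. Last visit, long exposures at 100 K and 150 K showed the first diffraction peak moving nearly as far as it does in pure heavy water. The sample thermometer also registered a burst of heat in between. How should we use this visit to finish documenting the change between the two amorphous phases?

With neutrons as with X-rays, a glass that simply relaxes can give those signals. Collect patterns every 2 K, seeking coexisting peaks, and require agreement with offline calorimetry. Scan pressure-annealed material through the exotherm, anneal half an hour near 128 K, cool, and rescan. Two phases should have different glass transitions, whereas relaxation repeats one large transition resembling a concentrated solution's. Look especially for the dense state's lower transition, since either process can leave a large step near 140 K afterward. Labs report inconsistent behavior, so verify this with your own deuterated references.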